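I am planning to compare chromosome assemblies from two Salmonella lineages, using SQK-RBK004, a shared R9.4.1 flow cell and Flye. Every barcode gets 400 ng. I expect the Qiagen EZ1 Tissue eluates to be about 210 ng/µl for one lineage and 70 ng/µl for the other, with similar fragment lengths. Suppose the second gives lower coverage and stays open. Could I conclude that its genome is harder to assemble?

Equalising the amount of target leaves your groups with unequal amounts of everything else. Whenever those other ingredients affect the test, a difference in formulation can pass for a difference in the specimen. Vaccine testers meet this with thimerosal, a preservative that lowers an antibody assay's signal, possibly by harming its reagents, and so distorts comparisons with preservative-free standards.

Your first lineage brings 1.9 µl of eluate to the transposase, while the second brings 5.7 µl. Any inhibition would fall mainly on the second, and you could attribute to its genome a failure caused by its buffer.

That comparison would therefore be inconclusive. There is a reported limit of 2 µl of EZ1 eluate for this preparation. The inhibition above it is poorly documented, and sodium azide is only a suspect. Keep both lineages within it, using 2 µl plus 5.5 µl of water for the weaker extracts. Their 140 ng should need no cleanup, as about 125 ng can close a chromosome. Aim for 50× in both groups, and compare assemblies at matched coverage before blaming the genome.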